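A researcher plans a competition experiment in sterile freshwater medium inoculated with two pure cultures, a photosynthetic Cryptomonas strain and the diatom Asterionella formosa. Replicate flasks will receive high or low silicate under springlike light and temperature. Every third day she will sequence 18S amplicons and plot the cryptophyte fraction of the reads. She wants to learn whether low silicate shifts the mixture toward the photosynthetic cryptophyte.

An 18S read indicates an organism's ancestry without showing whether the cell had a plastid. Calling a set of reads photosynthetic thus requires knowing which cells could have produced them.

In natural plankton, that knowledge can be lacking. A reservoir in spring can hold great numbers of plastid-free cells that bind a cryptophyte probe, and it is plausible that some yield reads classified with the algae. Excluding CRY1 and Goniomonas does not settle the matter there, so the remaining reads must be checked against counts of plastid-bearing cells.

These flasks contain just one cryptophyte, and it is a known photosynthetic strain. Every genuine cryptophyte read comes from it, so scoring cells for plastids would add nothing to the identification.

The ordinary analysis applies. For each flask and date, divide Cryptomonas reads by the sum of Cryptomonas and Asterionella reads, which gives the strain's share of the sequenced 18S copies. The researcher should plot this as the relative read abundance of the photosynthetic cryptophyte and compare its course between the silicate treatments.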